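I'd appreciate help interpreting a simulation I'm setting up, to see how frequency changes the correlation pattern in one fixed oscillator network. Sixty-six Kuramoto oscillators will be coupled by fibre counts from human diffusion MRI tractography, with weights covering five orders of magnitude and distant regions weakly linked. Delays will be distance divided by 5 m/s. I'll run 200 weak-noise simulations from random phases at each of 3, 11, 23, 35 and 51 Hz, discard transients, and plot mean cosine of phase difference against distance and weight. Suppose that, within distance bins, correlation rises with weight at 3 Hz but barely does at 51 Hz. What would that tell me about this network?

I start with what frequency can change here. With coupling and noise fixed, it acts through the phase lag that each delay imposes. At 5 m/s, a 50 mm connection takes 10 ms, which is about 11 degrees at 3 Hz and 184 degrees at 51 Hz. At 3 Hz even a 150 mm connection lags by only 32 degrees, so all links favour alignment, and stronger ones should align their endpoints better. At 51 Hz, links of roughly 25 to 75 mm favour antiphase, and each node receives conflicting pulls.

I wonder whether tractography's tendency to underestimate long connections could create the contrast. It could affect how well the model represents a brain, but the same matrix is used at every frequency, and the question concerns that network. Binning by distance also limits the confounding of weight with length, so I dismiss this as an explanation.

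Next I ask what else would flatten the mean cosine. It measures in-phase alignment, so unlocked pairs, pairs locked at a quarter cycle, and pairs that settle in phase in some runs and antiphase in others can all give zero. If weight had no influence on locking at all, the plot could look the same. That limits claims about locking, although these are all real losses of average correlation. I would keep bins near 5 to 10 mm, since 25 mm spans a quarter cycle at 51 Hz, and calculate the phase-locking value within each run to separate these cases.

I would read your result as a real frequency dependence of how this network's wiring maps onto correlation. At 3 Hz, delays are small relative to the period and stronger connections produce closer alignment. At 51 Hz, delays impose competing phase relations, so weight predicts average zero-lag correlation poorly, even though strongly connected pairs may still be locked.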